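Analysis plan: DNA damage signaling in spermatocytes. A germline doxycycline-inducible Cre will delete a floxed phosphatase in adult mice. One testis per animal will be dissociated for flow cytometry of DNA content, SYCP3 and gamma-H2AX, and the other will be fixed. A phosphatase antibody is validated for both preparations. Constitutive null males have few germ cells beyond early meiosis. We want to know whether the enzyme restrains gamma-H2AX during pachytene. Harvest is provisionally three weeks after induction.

The missing germ cells in constitutive nulls suggest that induced mutant cells may die and go unreplaced. Because protein loss can take only days and needs no division, a three-week pachytene gate could contain mainly undeleted cells with normal signaling. Acquiring a fixed number of events would conceal how few remained.

Harvest will therefore be set by a pilot at 0, 2, 4, 6 and 8 days after dosing ends, with doxycycline-treated controls. This spacing is borrowed from limited tamoxifen experience and will be extended if counts stay level while depletion improves.

At each date, we will count pachytene cells per staged tubule in the fixed testis and score phosphatase loss separately in zygotene and pachytene. Usable yield equals the pachytene count times its negative fraction. A decline in both terms, with zygotene cells remaining negative, will be read as likely selection for escapers.

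The main comparison will use the earliest date with a negative majority and near-control counts. We will verify depletion in each mouse and compare gamma-H2AX in phosphatase-negative pachytene cells with stage-matched controls.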